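An animal breeder would naturally assume that a score computed from DNA is entirely heritable. Yet such scores can carry other variation, probably from mistakes in ancestry records and genotypes. Declaring that variation absent should make the score's genetic correlation with the real trait look too small.

A microscopist may similarly treat a molecule as stationary while a probe scans it. Its movements roughen the outline, and static templates reproduce the roughness by choosing wrong shapes and angles. Both analysts have ruled something out beforehand, and it returns as bias in their answers.

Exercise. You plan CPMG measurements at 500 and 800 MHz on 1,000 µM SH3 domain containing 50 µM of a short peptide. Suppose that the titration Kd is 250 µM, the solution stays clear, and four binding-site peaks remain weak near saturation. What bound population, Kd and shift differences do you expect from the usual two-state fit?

Solution. This fit rules out unequal relaxation in the two states, so any inequality must distort its remaining parameters. The weak peaks point to exchange among bound conformations, which raises bound R2. That is the counterpart of the score's noise and the molecule's movement, while the population, pB, suffers as the correlation and angles do.

The direction has to be learned from NMR itself: expect pB too low, Kd too high and |Δω| correct. Even a short, weak binder can give a tenfold error, although that isn't known to be typical. This peptide could pass for a millimolar ligand.

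To analyse it properly, use the total concentrations P and L and the titration Kd. With S = P + L + Kd = 1,300 µM, pB = [S − √(S² − 4PL)]/(2P) ≈ 0.040. Fix that value, and fit both fields with separate free and bound R2. Check that the fit is at least as good, and that large bound R2 values fall at the four weak peaks.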